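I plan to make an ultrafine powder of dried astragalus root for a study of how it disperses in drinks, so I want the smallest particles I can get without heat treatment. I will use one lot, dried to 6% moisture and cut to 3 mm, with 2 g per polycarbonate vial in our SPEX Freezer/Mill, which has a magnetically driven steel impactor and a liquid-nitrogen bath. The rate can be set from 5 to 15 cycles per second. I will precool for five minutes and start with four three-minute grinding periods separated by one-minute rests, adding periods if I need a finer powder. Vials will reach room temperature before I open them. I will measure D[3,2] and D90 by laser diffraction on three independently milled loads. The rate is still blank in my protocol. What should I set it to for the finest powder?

The rate controls how long the magnet has to pull the impactor across the vial, as well as how often it strikes. At 15 cycles per second, each crossing gets about 33 milliseconds, compared with 50 at 10 and 100 at 5. Nothing mechanically forces the impactor to finish its stroke. If a bed of fibrous root slows it enough, the field could reverse before it lands properly, and the highest setting would give me more frequent but weaker blows.

That matters because fine particles generally need higher stresses to break, and the powder increasingly cushions the impact. Tough fibers surviving weak blows would show up especially in D90. I can always make up the number of impacts by adding periods, whereas extra time may do little for blows that are too soft. On the other hand, once the impactor is completing its travel, slowing down further should only leave it waiting at each end. I see little to gain at 5.

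Faster running also puts more heat into the sample per minute, but with a nitrogen bath, short periods and rests, I doubt the root will warm enough to soften. At 6% moisture there should be little free water to form ice, and warming the vials before opening deals with condensation. Neither concern decides the rate. Longer grinding could shed some steel or polycarbonate, though I would not expect enough from this soft material to shift a volume-based size distribution much.

I will write in 10 cycles per second and add periods until D[3,2] and D90 stop falling. I am fairly sure of the reasoning for favoring full strokes, but only moderately sure that 10 beats 15, since I do not know the crossing time with this load. Before milling the three study loads, I will therefore make one comparison at equal cycle counts, using four three-minute periods at 10 and four two-minute periods at 15. If 15 gives an equally fine powder, it is probably keeping its stroke and I can use it to save time. Otherwise, 10 stays.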